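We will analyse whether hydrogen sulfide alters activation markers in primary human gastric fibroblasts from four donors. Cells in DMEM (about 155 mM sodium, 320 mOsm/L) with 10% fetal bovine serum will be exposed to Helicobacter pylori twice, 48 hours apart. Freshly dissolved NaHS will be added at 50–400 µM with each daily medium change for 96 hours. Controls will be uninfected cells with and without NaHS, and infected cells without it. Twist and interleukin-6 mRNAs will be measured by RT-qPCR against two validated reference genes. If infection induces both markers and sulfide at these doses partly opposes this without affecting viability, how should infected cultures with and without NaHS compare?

NaHS delivers sodium along with sulfide, and the controls include no matched sodium salt, so it is reasonable to ask whether added sodium or osmolarity could shift the markers. Hypertonic conditions can alter inflammatory gene expression, including interleukin-6, but this generally takes increases of tens of milliosmoles per litre.

The highest dose, 400 µM, adds 0.4 mM sodium to about 155 mM, a rise of roughly 0.3%. Counting both ions, it adds about 0.8 mOsm/L to 320 mOsm/L, again roughly 0.3%. At 50 µM, both changes are eight times smaller. The medium is replaced daily, so the sodium does not accumulate over the 96 hours. These shifts are smaller than those from ordinary evaporation or differences between batches of medium, and they are far too small to account for a measurable change in Twist or interleukin-6. A sodium-matched control is unnecessary, and differences caused by NaHS can be attributed to sulfide.

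Infected cultures given NaHS should therefore contain less Twist and interleukin-6 mRNA than infected cultures without it. Because the opposition is partial, both markers should remain above their uninfected levels. The expected order is highest with infection alone, intermediate with infection plus NaHS, and lowest in uninfected cells. Suppression may deepen across 50–400 µM, although it need not be proportional to dose.

Expression will be normalised to the two reference genes and compared within each donor on the log scale, with the four donors as the biological replicates. Uninfected cells given NaHS will show whether sulfide also lowers baseline expression, and the infection-induced rise will be compared with and without NaHS. With viability unchanged, a consistently smaller rise in treated cultures will be read as sulfide partly blunting the induction of these fibroblast activation markers by H. pylori.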